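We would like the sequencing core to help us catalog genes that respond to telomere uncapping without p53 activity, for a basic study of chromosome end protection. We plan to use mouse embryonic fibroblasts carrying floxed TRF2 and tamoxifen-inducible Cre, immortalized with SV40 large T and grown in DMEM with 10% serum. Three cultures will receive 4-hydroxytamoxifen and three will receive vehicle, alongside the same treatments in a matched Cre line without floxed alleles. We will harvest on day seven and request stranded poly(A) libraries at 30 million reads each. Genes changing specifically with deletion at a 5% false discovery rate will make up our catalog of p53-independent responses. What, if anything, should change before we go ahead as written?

Your controls handle the main sources of false hits. The matched Cre line accounts for tamoxifen and Cre-induced damage, provided you test the interaction between genotype and treatment. Three cultures at 30 million reads should detect substantial changes, and the reads themselves can confirm loss of the floxed exons. Day seven will include consequences of chromosome fusion as well as uncapping, which is acceptable for a broad catalog.

What those controls cannot establish is that a response occurred without p53. Large T binds and inhibits p53, but the protein remains present, usually in stabilized form. Inhibition sufficient for immortalization need not be complete during the sustained ATM signaling that follows TRF2 loss. If some p53 became active, its targets would rise specifically with deletion, reproduce across cultures and pass your false discovery threshold, exactly as truly independent genes would. This is a risk rather than a demonstrated fault in your cells, but it concerns the defining claim of the catalog.

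Continued proliferation would not exclude it, because large T also disables Rb and can let cells cycle despite p21 induction. Discarding familiar p53 targets afterward would miss indirect ones and remove genes that other pathways also regulate. Flat Cdkn1a and Mdm2 would be reassuring, but would not speak for every gene.

I would therefore make one change before sequencing: knock out Trp53 in both lines, using pools or several independent clones, and then run your design as written in those cells. Confirm that p53 protein is gone, and that tamoxifen still produces telomere damage foci or fusions in the floxed line.

I expect much of the response, particularly inflammatory and interferon signaling, to persist. I am unsure how many genes residual p53 would have contributed, but confident that its genetic removal will justify calling the resulting catalog p53-independent.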